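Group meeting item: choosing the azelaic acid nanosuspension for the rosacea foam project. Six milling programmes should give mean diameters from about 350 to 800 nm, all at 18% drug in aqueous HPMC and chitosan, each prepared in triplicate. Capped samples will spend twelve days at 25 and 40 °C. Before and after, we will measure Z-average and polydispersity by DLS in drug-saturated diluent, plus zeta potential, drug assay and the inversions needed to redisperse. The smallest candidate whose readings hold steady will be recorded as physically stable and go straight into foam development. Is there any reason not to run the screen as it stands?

Dissolution during measurement is addressed by the saturated diluent, chemical loss by the assay, and caking by the inversion count. Twelve days is short, but reasonable for ranking candidates. HPMC can gel on heating, although common grades generally do so above 40 °C.

Crystal growth is harder to dismiss. Azelaic acid dissolves at roughly 2 g/L at room temperature, which is high for a nanosuspension drug, and considerably more when warm. Chitosan, besides stabilising the particles, is a base that can ionise the acid and raise the dissolved pool further. Storage at 40 °C also becomes a crystallisation step when samples cool for measurement. Material could thus move from the finest particles into a small number of needles or plates many micrometres long.

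The planned readings could all miss that. Such crystals settle out of the diluted sample or fall outside the useful range of DLS, leaving the remaining fine particles to report much the same Z-average and polydispersity. Zeta potential need not change, and the assay counts drug regardless of crystal size. Meanwhile, the viscous polymer vehicle can keep coarse crystals suspended or easy to redisperse. Choosing the smallest candidate adds to the concern, because it has the greatest driving force for ripening.

Growth is a plausible risk rather than a certainty, since the polymers may suppress it, but this screen cannot reliably distinguish suppression from growth outside its measuring range. Coarse crystals would matter in a foam, where they could block the valve and feel gritty on rosacea skin.

The screen should run with one addition: polarised light microscopy of undiluted, well-mixed samples, including any sediment, before and after storage at both temperatures. Set a limit for coarse crystals beforehand, and advance the smallest candidate that meets it while holding its other readings steady.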